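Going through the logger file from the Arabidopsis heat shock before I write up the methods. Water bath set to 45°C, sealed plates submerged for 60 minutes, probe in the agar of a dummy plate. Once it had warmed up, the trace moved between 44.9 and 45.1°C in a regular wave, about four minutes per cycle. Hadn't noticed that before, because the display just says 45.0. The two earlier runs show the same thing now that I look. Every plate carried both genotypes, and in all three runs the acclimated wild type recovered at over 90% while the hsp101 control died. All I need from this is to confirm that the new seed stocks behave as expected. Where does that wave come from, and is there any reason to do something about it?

The wave is almost certainly the bath's thermostat cycling, and there is no reason to do anything about it. The heater comes on when the water falls slightly below the set point, overshoots a little and then backs off, giving a regular rise and fall. The display probably smooths the reading or shows it too coarsely to reveal this, whereas your logger picks it up.

A swing of 0.1°C either way is normal, good performance for a water bath. With a cycle of about four minutes, it averages out many times over the treatment, and both genotypes experienced the same temperatures because they shared every plate. More to the point, the acclimated wild type recovered at over 90% and hsp101 died in all three runs. That is the expected result, so your seed stocks are confirmed and ready to use.

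For the methods, you could write: "Sealed plates were submerged for 60 minutes in a water bath set to 45°C. After equilibration, agar temperature, logged in a dummy plate, remained between 44.9 and 45.1°C." Add your acclimation and recovery conditions, and take the warm-up time from the trace while you have the file open, since it tells readers how much of the hour the seedlings spent at full temperature.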